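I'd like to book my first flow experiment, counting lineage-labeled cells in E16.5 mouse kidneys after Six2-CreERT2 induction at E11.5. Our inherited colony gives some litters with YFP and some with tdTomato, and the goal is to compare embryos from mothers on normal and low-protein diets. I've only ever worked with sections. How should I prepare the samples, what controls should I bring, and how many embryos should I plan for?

Use only tdTomato litters for both diets. Reporters recombine with different efficiencies, which could mimic a diet effect, and the common Six2-CreERT2 allele expresses GFP, which overlaps YFP. Genotype the breeders, match reporter copy number and dose tamoxifen by weight.

Digest each embryo's kidney pair in about 0.5 mL of Accutase at 37°C for 10 to 20 minutes, pipetting periodically. If clumps persist, try 1 mg/mL collagenase with DNase. Wash in cold PBS with 2% serum, filter at 40 µm, and add DAPI and counting beads. Save tails for genotyping.

Bring these controls:

- Unstained Cre-negative kidneys set the background.
- Driver-only cells, tdTomato-only cells and DAPI-stained, heat-killed cells set compensation.
- Uninduced embryos carrying driver and reporter reveal leakiness.

The mother is your experimental unit, so start with about six dams per diet and three or four driver-positive embryos each, refining that from pilot variability. Run both diets in each session, collect around 50,000 live singlets per embryo, and compare litter means. Report labeled cells per kidney as well as percentages, since low protein can shrink kidneys.

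Book a practice run with the core first. Diet could also alter tamoxifen handling, so use your sections to check initial labeling among Six2-positive cells around E13.5.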